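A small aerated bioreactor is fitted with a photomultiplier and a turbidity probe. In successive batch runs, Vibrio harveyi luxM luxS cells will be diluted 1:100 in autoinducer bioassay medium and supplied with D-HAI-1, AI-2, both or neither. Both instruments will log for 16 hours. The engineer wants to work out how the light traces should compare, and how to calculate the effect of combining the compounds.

Begin with what controls the light.

1. Three receptors phosphorylate one relay. In a simplified model, their total activity is K = k₁(1 − f₁θ₁) + k₂(1 − f₂θ₂) + k₃(1 − f₃θ₃). The subscripts denote the HAI-1, AI-2 and CAI-1 receptors. Each k is activity without ligand, θ is occupancy, and f is the fractional inhibition on binding, which is below one.

2. High K keeps LuxR low, and light rises nonlinearly as K falls. Assigning each signal a sizeable share of the final brightness therefore fails.

3. Of the three synthases, only CqsA remains, and its CAI-1 accumulates mainly near stationary phase. Taking θ₃ as approximately zero in mid-exponential growth, saturating HAI-1 gives K ≈ k₁(1 − f₁) + k₂ + k₃. Two kinases remain fully active.

4. This is also the condition of a luxS cqsA mutant, which is dark. Place the mid-exponential HAI-1 trace about three orders of magnitude below the AI-2 trace. That size is empirical and cannot be derived from kinase inhibition or exoprotease output.

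5. Once AI-2 has lowered the second term, lowering the first can have a large visible effect. Expect 0.1 µM HAI-1 to roughly double the light at 0.1–0.25 µM AI-2. Cross the doses over zero and about 0.1–25 µM, expecting AI-2 to plateau above roughly 5 µM.

6. At matched growth stages, compute R = (light − blank)/optical density. Adding the two separate increments to the baseline gives R(HAI-1) + R(AI-2) − R(vehicle). A mixture above that value is more than additive.

7. Late in the run, θ₃ rises and the third term shrinks. The HAI-1 trace may then climb strongly because two signals are acting, so stop applying the early ratio. It also does not transfer to spent-medium additions or receptor mutants.

The CAI-1 step is plausible but lacks a direct test, and results are inconsistent across laboratories. Check the early and late portions of your own traces, and run a triple synthase mutant with and without a source of CAI-1.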